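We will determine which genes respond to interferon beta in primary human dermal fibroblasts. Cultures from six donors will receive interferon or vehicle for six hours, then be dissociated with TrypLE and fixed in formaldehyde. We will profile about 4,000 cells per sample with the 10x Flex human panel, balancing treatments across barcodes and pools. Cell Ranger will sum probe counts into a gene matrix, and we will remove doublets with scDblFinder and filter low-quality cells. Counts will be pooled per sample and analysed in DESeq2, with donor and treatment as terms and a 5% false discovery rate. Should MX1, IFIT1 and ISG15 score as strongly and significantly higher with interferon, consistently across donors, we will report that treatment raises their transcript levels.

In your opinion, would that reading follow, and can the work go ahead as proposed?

Flex counts ligated probe pairs on fixed RNA, so we should first ask whether these cells and transcripts suit the probes. The panel was designed against human protein-coding transcripts, and we are measuring ordinary messenger RNAs in human cells. Interferon genes do include close relatives, particularly in the IFIT family, but both probe halves must bind side by side before ligation, which limits cross-detection. Summing probes loses isoform information, but our claim concerns whole genes. A donor variant under a probe might lower its efficiency, though it would do so in both of that donor's samples.

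Then we have the harvest. Detaching fibroblasts with TrypLE can induce stress transcripts before fixation. Both arms receive the same handling, however, and a brief dissociation is an implausible source of strong, treatment-specific induction of all three genes. Six hours is also well suited to seeing this response.

Could processing distort the comparison? Doublet removal and quality filters might discard unusual cells, but six hours of interferon should cause little death or change in cell size. Losing strong responders would, if anything, weaken the effect. Stray RNA or barcode misassignment within pools would likewise tend to bring the arms closer together, and balancing keeps barcode and pool effects separate from treatment.

DESeq2 normalisation relies on most genes staying reasonably stable. Interferon may induce hundreds strongly, but thousands remain to anchor the scaling, and any modest shift could not explain large increases in these three. Pooling counts per sample and including donor gives us the appropriate paired comparison. It cannot show that every cell responds, but we are not claiming that.

I would go ahead as proposed. If MX1, IFIT1 and ISG15 rise strongly and consistently across donors, I am confident that the reading follows, with little risk that the method created the difference. We can report that interferon beta raises their transcript levels in these fibroblasts at six hours.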